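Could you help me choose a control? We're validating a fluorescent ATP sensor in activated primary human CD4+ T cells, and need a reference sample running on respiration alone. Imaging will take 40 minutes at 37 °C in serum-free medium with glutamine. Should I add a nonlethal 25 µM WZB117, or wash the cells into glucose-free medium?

Your first option relies on a chemical silencing one contributor to a signal while leaving its partner untouched. Where contributors are closely linked, both may be affected, and the signal won't tell you. Neuroscientists meet this with gadolinium, which blocks an inward sodium leak but probably an opposing current as well, making the leak seem small.

Your two contributors, glycolysis and respiration, both raise ATP. Inhibiting some of each would give you a mislabelled reference, with lost respiratory ATP counted as glucose-derived.

I'd wash the cells. In this cell type, WZB117 can reduce oxygen consumption from 1 µM upward, probably off-target, and doesn't completely stop glycolysis until about 100 µM. Survival at 25 µM says nothing about selectivity. Keep the glutamine, and include a sample with glucose restored to 1 g/L.

Experience differs among labs, so if you'd still like the drug, test 1–100 µM yourself. Measure respiration before adding glucose and acidification afterwards. Use it only where glycolysis is blocked and respiration and viability match vehicle, accepting that no such dose may exist.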